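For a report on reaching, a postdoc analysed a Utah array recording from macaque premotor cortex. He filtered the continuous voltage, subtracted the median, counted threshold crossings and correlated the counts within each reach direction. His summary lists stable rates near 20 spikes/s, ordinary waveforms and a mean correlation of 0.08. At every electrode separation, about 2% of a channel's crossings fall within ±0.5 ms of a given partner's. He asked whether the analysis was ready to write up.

The analysis can go ahead as it stands. Threshold crossings give misleading correlations when background voltage left after median subtraction drives several electrodes past threshold at the same instant. Ordinary waveforms cannot rule that out. It shows up as a widespread excess of nearly simultaneous events, and in that case the voltages should be whitened across channels before detection.

His summary already answers the question. The chance fraction of coincidences is approximately the partner's rate multiplied by the window width, and 20 spikes/s times 1 ms is 2%. That is what he has, even between the closest electrodes. Shared background is therefore not adding an appreciable number of joint crossings, and there is no reason to reprocess the voltage.

He should keep his detected events, z-score the counts within each reach direction, and report the pairwise Pearson correlations against electrode distance. The coincidence figure belongs in the methods beside its chance level. As usual, he should describe the values as multiunit correlations, since pooling neurons can make them larger than those between single cells.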